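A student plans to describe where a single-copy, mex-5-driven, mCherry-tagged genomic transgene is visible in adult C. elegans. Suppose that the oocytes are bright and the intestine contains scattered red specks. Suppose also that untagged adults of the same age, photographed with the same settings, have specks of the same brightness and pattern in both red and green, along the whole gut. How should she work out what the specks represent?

Start with what the camera collects. In an untagged gut, the reading is instrument background plus autofluorescence, much of it from gut granules. In a transgenic gut, it is those two terms plus any light from the tag.

Matching age makes the autofluorescence comparable, and matching settings does the same for the background. In cells away from the gonad, which avoids stray oocyte light, it follows that:

Tag signal ≈ transgenic red signal − untagged red signal.

The green channel checks the assumption of comparable autofluorescence, since mCherry contributes almost nothing there.

The difference is not always zero with a germline promoter. Genomic rme-2 driven by mex-5 can give real intestinal signal, which appears as a clear excess confined to the tag's channel.

Here, however, the two strains agree in brightness and pattern in both channels. Nothing remains for the tag to explain, although expression too faint to see is possible. She should call the specks autofluorescence, report detectable signal in the germline, and keep using the construct.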